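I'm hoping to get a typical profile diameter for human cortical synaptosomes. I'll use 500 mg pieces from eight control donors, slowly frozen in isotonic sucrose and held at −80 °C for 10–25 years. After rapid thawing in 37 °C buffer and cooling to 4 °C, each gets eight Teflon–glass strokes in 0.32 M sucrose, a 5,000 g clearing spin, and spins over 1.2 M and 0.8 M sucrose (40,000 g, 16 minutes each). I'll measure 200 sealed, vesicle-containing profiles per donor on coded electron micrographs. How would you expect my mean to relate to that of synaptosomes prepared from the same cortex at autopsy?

The comparison depends on whether freezing and storage change the size of terminals, or change which terminals survive to be measured. Post-mortem delay, fixation shrinkage and off-centre sectioning affect both preparations. The clearing spin is fairly hard and may remove some large terminals, but it would do so in fresh material processed the same way.

The main concern is selective freezing damage. If large terminals ruptured preferentially, measuring only sealed profiles would lower the mean. However, slow freezing in isotonic sucrose followed by rapid thawing is well suited to preserving brain for synaptosome preparation, because it limits intracellular ice and recrystallisation. The synaptosomes are also formed afterwards, when homogenisation pinches off the terminals and they reseal. As a rough illustration, if diameters have a standard deviation of 30% of the mean, losing the entire largest tenth would lower the mean by only about 6%. Ordinary losses should be much less selective, reducing yield more than diameter.

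A second possibility is lasting swelling or shrinkage after long storage. Diameter varies with the cube root of volume, so a 10% error requires a volume change of roughly 30%. Chemical degradation is very slow at a steady −80 °C, and both preparations equilibrate in the same sucrose solutions before fixation. A systematic change that large is unlikely among profiles that remain sealed and retain their vesicles.

The mean should therefore be close to that of synaptosomes prepared from the same cortex at autopsy by the same method, probably within several per cent and roughly in the range of 0.5–0.8 μm. The frozen tissue may give fewer intact profiles and more debris, but it is suitable for this measurement. The result should be reported as a section profile diameter, which is smaller than the full particle diameter in either preparation.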